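Anything attached to a molecule can alter its interactions while leaving routine quality checks normal. A bacterial protein fused to a reporter enzyme may be abundant and intact, yet reach host cells efficiently only when the reporter is moved to its other end. The reporter possibly hides a delivery signal or disrupts folding.

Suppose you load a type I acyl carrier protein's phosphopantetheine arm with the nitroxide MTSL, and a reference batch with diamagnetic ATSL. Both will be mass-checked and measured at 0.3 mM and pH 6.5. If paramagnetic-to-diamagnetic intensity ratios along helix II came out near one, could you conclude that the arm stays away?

The inference requires two attachments to behave identically, and correct mass, like good expression, cannot show that. ATSL is the suspect reporter here, although it probably adds surface contacts. Dividing by one component of a split reference peak would roughly double a ratio, disguising a real approach.

On evidence from one protein, ATSL can confine the arm to two long-lived states and double the most telling peaks. Draw conclusions only after these steps:

1. Complete all paramagnetic measurements on the MTSL sample.
2. Add fivefold excess ascorbic acid to it from a 200 mM stock, and incubate for two hours at 25 °C.
3. Check the pH, and confirm that recovered peaks are single and no longer growing.
4. Remeasure, and calculate ratios against this reduced sample.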